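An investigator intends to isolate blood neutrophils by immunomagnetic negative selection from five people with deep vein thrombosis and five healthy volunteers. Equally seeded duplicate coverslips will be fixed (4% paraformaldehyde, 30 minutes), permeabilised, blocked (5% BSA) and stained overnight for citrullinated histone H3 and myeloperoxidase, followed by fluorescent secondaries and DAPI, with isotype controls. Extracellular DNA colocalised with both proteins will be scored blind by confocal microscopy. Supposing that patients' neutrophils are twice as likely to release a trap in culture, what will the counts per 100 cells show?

What I would actually be counting is DNA outside a cell that carries both citrullinated H3 and myeloperoxidase. Permeabilisation also lets antibodies into intact neutrophils, which all contain myeloperoxidase and may have citrullinated nuclei, so staining alone could mislead. However, the extracellular requirement and confocal sectioning exclude those cells. If no traps formed, I would see lobed nuclei, granular myeloperoxidase and perhaps some DNA from damaged cells, with few triple-positive extracellular structures. Ordinary debris is therefore unlikely to supply enough background to hide a doubling.

Next I wonder about the denominator. If patients' preparations contained a different mix of cells, counts per 100 cells could shift without any change in neutrophil behaviour. But to erase a twofold difference, their neutrophil fraction would need to be about half that of the volunteers. Negative selection usually gives purities well above 90%, and even 90% against 98% would only move the ratio from 2 to about 1.8. Nuclear shape and myeloperoxidase would also reveal gross contamination on these same coverslips, so I can set that aside.

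Finally, traps are fragile, and some will wash away or merge with their neighbours. Losing the same fraction from both groups lowers the counts while preserving the ratio. Merging would compress the difference if a large share of cells released traps, but no strong stimulant is described, so I expect mostly separate events.

I therefore expect the patients' coverslips to show about twice as many traps per 100 cells, given equal time in culture before fixation. Purely as an illustration, five per 100 in volunteers would correspond to about ten in patients, with trap-releasing cells included in the denominator. Individual donors may overlap, but the group difference should reflect the greater tendency of patients' neutrophils to release traps in culture.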